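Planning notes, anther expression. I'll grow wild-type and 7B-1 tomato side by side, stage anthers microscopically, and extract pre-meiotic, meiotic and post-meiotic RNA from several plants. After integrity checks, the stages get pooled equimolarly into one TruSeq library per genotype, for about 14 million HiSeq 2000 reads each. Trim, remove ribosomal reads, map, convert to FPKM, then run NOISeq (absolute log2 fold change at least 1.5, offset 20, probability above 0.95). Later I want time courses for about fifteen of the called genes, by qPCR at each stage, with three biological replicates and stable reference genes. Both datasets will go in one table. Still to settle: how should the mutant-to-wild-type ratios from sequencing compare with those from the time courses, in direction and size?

Let's start with what this workflow was built for: intact, polyadenylated eukaryotic RNA from samples whose overall composition is broadly comparable. Tomato anthers supply ordinary polyadenylated messages, we have checked integrity, and there is a good genome to map against. A sterile anther may differ in cell composition, but both methods see that same tissue. A few abundant transcripts could shift FPKM relative to the qPCR references, though erasing a call would take a shift of about 2.8-fold, which is unlikely in pools spanning three matched stages.

Could the calls be sampling or library artefacts? With one library per genotype, NOISeq can only simulate technical noise, so 0.95 says little about variation between plants. However, we have pooled several plants grown side by side, and the offset suppresses dramatic ratios from scarce transcripts. At 14 million reads, technical noise for reasonably expressed genes is far below our threshold, and sequence-specific biases mostly cancel when we compare a gene with itself. An occasional borderline call may fail, but most should hold.

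The workflow also treats each library as one condition, whereas ours contains three. Since we mix equal amounts of RNA, the pooled ratio is the average of the stage ratios, weighted by wild-type abundance. Suppose wild type reads 10, 10 and 10, and the mutant reads 10, 100 and 10. Sequencing gives fourfold, while qPCR gives onefold, tenfold and onefold. Pooling can hide genes, but it cannot create a difference absent from every stage.

So we expect agreement in direction for most or all of the fifteen genes, at the stages that dominate their expression. Sizes should be broadly comparable, with the most affected stage usually exceeding the pooled ratio, especially if the reported ratio includes the offset. Other stages may be flat or occasionally reversed. In the table, we label sequencing as stage-pooled and compare it with summed mutant over summed wild-type qPCR abundance, on a linear scale with a common calibrator.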